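An antibiotic in a culture has one job, which is to ensure that growing cells carry your plasmid. In the bacterium Rhodopseudomonas palustris, kanamycin can fail at this with certain constructs. The flask turns cloudy although most cells apparently lack the plasmid, possibly because they are killed too slowly.

Now consider mycobacteria. The slow-growing species need a secretion system called ESX-5, unless their outer membrane leaks. Demand a living mutant without it, and you get one with an unrelated envelope defect. In both cases you asked only for growth, and the cells supplied it by a route you hadn't intended.

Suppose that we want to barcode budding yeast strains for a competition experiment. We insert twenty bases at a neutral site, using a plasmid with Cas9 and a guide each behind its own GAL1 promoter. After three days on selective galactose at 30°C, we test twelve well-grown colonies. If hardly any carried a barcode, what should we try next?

Notice that we, too, chose by growth, under a treatment that hinders it. Making nuclease and mending breaks slow a cell down, so any escape is rewarded. Our version of the envelope defect is recombination between the two promoters, which probably deletes part of the editing machinery. As in the kanamycin flask, growing under selection proves little. We could easily discard a good guide because we sampled its escapees. And although switching antibiotic helps that bacterium, our escapees probably still have their marker.

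So go back to the plates before you redesign anything. With two GAL1 promoters, large colonies tend to be poorly edited, and you should pick small ones even for a neutral barcode. Wait until day four or five, take eight to twelve small, well-separated colonies, and run PCR from outside the donor arms. Sequence the positives, since smallness only improves the odds. Check your map first, though, because with a single GAL1, colonies vary in size without any detected link to editing.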